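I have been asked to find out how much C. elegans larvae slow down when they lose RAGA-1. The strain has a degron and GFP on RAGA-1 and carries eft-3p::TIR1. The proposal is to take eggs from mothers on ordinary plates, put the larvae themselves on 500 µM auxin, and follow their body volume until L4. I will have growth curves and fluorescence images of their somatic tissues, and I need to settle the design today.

Do I need a different TIR1 line? I remember that the choice matters when a mother gets the auxin and her offspring are supposed to hatch depleted. For RPS-26, sun-1p::TIR1 achieves that, whereas a gld-1p::TIR1 line leaves the hatchlings at normal levels. The reason for that difference is still open. If I were trying to change what larvae start life with, I would begin with sun-1p and check them at hatching.

Here, though, the mothers never see auxin. The larvae I treat are the larvae I measure, and the protein has to go from their own somatic cells. Nothing needs to carry over between generations, so neither proposed explanation for the gld-1p failure bears on my experiment. Ubiquitous eft-3p::TIR1 is the standard tool for this job, and 500 µM is an appropriate dose.

I will split one batch of larvae between auxin and solvent-only conditions, so that both groups carry the same tag and transgene. The images will give me the routine check on knockdown. I am keeping the strain and running the experiment as proposed.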